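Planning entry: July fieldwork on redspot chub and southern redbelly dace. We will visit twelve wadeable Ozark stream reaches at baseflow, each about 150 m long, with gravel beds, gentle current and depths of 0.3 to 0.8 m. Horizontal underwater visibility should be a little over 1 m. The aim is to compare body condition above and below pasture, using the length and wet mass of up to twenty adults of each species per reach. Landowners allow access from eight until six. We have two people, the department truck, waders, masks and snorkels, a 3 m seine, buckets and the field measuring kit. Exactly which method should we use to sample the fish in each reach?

Your measurements require fish in the hand, which settles much of this. Snorkelling might help you find them, but it cannot give wet mass, and with visibility only a little over a metre, wary fish may leave before you see them. Gravel beds, gentle current and depths under a metre are good conditions for two people with a seine, and daytime access is adequate.

I considered whether a 3 m net would miss too much. Dace school in pools and along margins and should be readily caught. Adult redspot chub are faster and use cover, so they will take more hauls, but you can work them towards a bank. You are not estimating abundance, so escapes mostly cost time. Your target is also up to twenty fish, and a smaller catch in some reaches does not defeat the design.

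Selectivity would matter if it changed the apparent condition of fish differently above and below pasture. A seine may miss some of the largest chub, but comparing mass at a given length handles most of that, and the reaches are physically similar. Baited traps would introduce a more direct problem by attracting hungry fish and letting them feed before weighing. Electrofishing might catch more chub from cover, but requires equipment you have not listed for a gain you do not clearly need.

Some adults may still be in breeding condition in July. That affects what body mass means whichever gear you use, so it is no argument against netting. Nor is summer handling a special obstacle when batches are this small and promptly returned.

Use the 3 m seine in every reach. Work upstream through the pools, runs and margins, making short hauls with the current, lead line on the gravel, and landing at the bank. Stop at twenty adults per species or the reach's end. Measure and weigh each batch, releasing it downstream of your next haul. I am confident this suits your comparison.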